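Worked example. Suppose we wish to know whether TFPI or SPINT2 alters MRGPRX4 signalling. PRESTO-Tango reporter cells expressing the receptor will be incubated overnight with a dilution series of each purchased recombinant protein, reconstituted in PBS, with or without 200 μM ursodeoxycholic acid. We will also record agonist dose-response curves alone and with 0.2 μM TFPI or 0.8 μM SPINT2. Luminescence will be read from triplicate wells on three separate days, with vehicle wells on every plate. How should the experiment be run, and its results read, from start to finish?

Overnight, each reporter cell meets protein and bile acid at its surface, recruits arrestin, releases a transcription factor through TEV cleavage and accumulates luciferase. Both proteins inhibit serine proteases, but they remain outside the cytosol and TEV is a cysteine protease, so direct reporter inhibition is unlikely.

The cell also meets whatever accompanies the protein. However, these doses amount to roughly 5–25 μg/mL, too little to provide much nutrition or sequester 200 μM bile acid. The HEK293-derived cells respond poorly to endotoxin, and ordinary formulation salts and sugars should be well diluted. A substantial artefact is therefore unlikely, and a general rise in reporter output should also appear with protein alone.

The experiment can run as planned. Seed receptor-expressing cells, let them settle, add treatments with equal PBS and agonist solvent volumes, incubate overnight, then add substrate and read. Normalise to each plate's vehicle wells and fit each day's curves separately. A dose-dependent rise with protein alone suggests agonism. A leftward shift or higher maximum with unchanged baseline indicates potentiation, while a rightward shift or lower maximum in healthy cells indicates inhibition. Overlapping curves mean no detectable modulation at these doses. Any hit can then be tested on an unrelated receptor to establish selectivity.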